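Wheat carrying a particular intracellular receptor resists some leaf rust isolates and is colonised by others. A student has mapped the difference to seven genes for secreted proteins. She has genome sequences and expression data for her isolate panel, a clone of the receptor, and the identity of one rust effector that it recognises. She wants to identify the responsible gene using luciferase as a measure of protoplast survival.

Screen every candidate allele with receptor plus recognised effector from the start, as well as with the receptor alone.

**Question 1. Why does she need the effector in the screen?**

An effector shared by all isolates leaves no mapping signal. The interval may instead encode a suppressor that works only in colonisers. Paired with just the receptor, a suppressor has no death to prevent and resembles an irrelevant gene. She should check whether the effector maps inside the interval and whether its presence, sequence or expression follows the phenotype. An intact, expressed copy in colonisers suggests suppression. If it lies inside and its variation already explains the phenotype, suppression tests matter less.

**Question 2. How should she set up the experiment?**

She should clone the effector and both groups' alleles of every candidate with any protein or expression difference, leaving off signal peptides. Next she should confirm that receptor plus effector kills wheat protoplasts, since another species might lack signalling partners. If the receptor kills by itself, she should lower its DNA dose.

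She then runs receptor alone (B), receptor plus effector (D), receptor plus each allele, and receptor plus effector plus each allele (S) together. Matching wells without receptor reveal toxicity and reporter effects. The effector dose stays constant, and a neutral construct replaces anything omitted.

**Question 3. What would identify the gene?**

For each preparation, she calculates fractional rescue as (S − D)/(B − D). Suppression explains the difference if the coloniser's allele rescues at least partly, the other allele does not, and neither changes the baseline. Receptor-dependent killing by only the blocked isolate's allele indicates recognition. Binding or phosphorylation cannot substitute, because unrecognised variants can show both.

Overexpression gives limited evidence and no mechanism. She should check that the alleles predict phenotypes across her panel, treating other variants as untested. Wheat background matters too, since this suppressor could trigger another receptor.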